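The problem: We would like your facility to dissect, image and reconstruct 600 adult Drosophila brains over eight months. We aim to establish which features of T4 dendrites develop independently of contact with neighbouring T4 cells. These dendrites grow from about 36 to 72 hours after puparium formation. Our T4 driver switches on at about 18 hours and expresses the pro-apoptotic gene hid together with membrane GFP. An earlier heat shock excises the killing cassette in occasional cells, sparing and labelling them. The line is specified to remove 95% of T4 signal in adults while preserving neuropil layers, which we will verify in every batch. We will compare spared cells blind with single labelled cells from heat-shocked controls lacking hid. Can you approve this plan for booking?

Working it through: The comparison only works if spared cells grow their dendrites without touching other T4 cells, so I need to know what could leave that contact in place.

A heat shock could spare several related cells together. That is manageable, because spared cells are labelled and adjacent ones will be visible during reconstruction. Wholesale killing could also collapse the tissue and distort dendrites for unrelated reasons, but the layers will be checked in every batch. Heat shock effects and scoring bias are covered by the matched controls and blinding.

That leaves the question of when the neighbours disappear. The driver starts at 18 hours and growth begins at 36, which looks comfortable. However, 18 hours is only the start of expression. Hid must accumulate and overcome the cell's caspase inhibitors, and the dying cell's processes must then be cleared. From general knowledge of genetic ablation, I would expect that delay to vary among cells, and it could run to a day or more. The 95% figure describes adults. A line that removed its cells at 30 hours and one that removed them at 80 hours could both pass every proposed batch check.

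Would late death matter? Spared dendrites would then develop among neighbours and only afterwards lose them. They would resemble controls, and we would call their features independent of contact. The failure would look exactly like the result being sought, and 600 adult brains could not expose it.

I cannot say that killing is late, but the risk is substantial and cheap to examine. The doomed cells express membrane GFP, so I can look directly for their processes. I would image about six brains each at 36, 48, 60 and 72 hours, alongside age-matched controls with all T4 membranes labelled, using the planned rearing temperature and GFP antibody staining to catch faint survivors.

I will not approve the full booking yet, only this pupal series. If neighbouring processes are essentially gone by 36 hours, the study proceeds as written. If they persist into growth, it needs earlier or faster ablation first.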